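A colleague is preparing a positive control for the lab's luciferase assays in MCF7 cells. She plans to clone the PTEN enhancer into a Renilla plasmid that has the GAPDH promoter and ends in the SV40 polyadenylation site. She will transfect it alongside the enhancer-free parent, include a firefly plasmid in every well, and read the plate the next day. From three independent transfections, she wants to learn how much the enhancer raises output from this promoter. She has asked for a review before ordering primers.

The plan is sound. The one thing worth a second look is the pairing of this enhancer with the SV40 site. In MCF7 cells, with the promoter of PTEN or NUDT21, both genes with alternative 3′UTRs, an enhancer can raise output from a reporter ending in a weak proximal polyadenylation site while the SV40 version stays flat or drops. With either promoter, I would ask for both endings, each with and without the enhancer, and for endogenous isoform measurements at rest and after activation before accepting a negative.

Her promoter, however, comes from GAPDH, a single-UTR gene. There this enhancer raises transcription, and the SV40 reporter captures the effect. A proximal-site pair would add cloning without improving her answer.

She can proceed as follows.

1. Verify that the two Renilla plasmids differ only by the enhancer.
2. Seed MCF7 cells in 24-well plates, with replicate wells for each plasmid and untransfected wells for background.
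3. Transfect equimolar amounts, using 400 ng per well for a 5,000 bp plasmid and scaling with length. A 6,000 bp plasmid needs 480 ng. This matters because equal masses would deliver fewer copies of the longer enhancer construct.
4. Include 100 ng of firefly control in each transfection, and read both luciferases at 24 hours.
5. Subtract background and divide Renilla by firefly for each well.
6. Divide the mean with the enhancer by the mean without it, and report that fold change with its spread across the three transfections.

An increase clearly beyond replicate scatter gives her the positive control she needs, and she should describe it as the enhancer's effect on the GAPDH promoter. I recommend ordering the primers and keeping the SV40 site.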